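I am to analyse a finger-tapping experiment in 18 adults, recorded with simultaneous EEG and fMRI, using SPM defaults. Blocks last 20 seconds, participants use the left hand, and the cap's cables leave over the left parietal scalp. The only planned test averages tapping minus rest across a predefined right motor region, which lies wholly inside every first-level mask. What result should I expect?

There is an automatic cutoff ahead of my test, and cutoffs designed for typical cases can throw away real ones that happen to be weak. Here that would be SPM's requirement that voxels exceed 80% of global mean intensity. EEG equipment, probably the cables, can darken cortex below that level, so an apparently silent area may never have been analysed.

To mislead me, though, the cutoff must remove voxels that my question uses. My region is complete in every individual mask, so it is also complete in their intersection, the group mask. A left parietal hole may well exist, but it contributes nothing to this average.

I expect the usual positive response opposite the moving hand. I'll keep the defaults, extract each person's regional contrast, and run the planned one-sample test without rescaling.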